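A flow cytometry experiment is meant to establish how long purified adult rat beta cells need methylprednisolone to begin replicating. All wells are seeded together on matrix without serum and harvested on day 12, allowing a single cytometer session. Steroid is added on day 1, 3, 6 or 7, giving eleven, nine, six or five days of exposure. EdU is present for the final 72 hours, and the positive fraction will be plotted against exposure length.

Such cells can lose glucocorticoid responsiveness by day 6 while still passing a viability gate. The signal therefore depends on age at first dose, s, as well as exposure length, d. Schematically,

labeled fraction = B(s + d) + R(s) × G(d),

where B is background at harvest, R is responsiveness at first dosing, and G is the gain in responsive cultures.

A common harvest forces d = 12 − s. Every short exposure is thus a late start, and a flat result could reflect either a small G or an R near zero. Collecting more events cannot separate them.

To measure G, hold s fixed. Dose everything on day 1, renew every three days, and harvest on days 6, 9 and 12, each after 72 hours of 10 µM EdU. Subtract age-matched vehicle values. Late harvests remain informative because continuous treatment begun by day 3 sustains recruitment for about two weeks.

To check R, for which evidence is sparse, hold d fixed instead. Compare days 1–7 with days 6–12 in one preparation, labeling both equally.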